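One tube of sheep serum can neutralize genotype 2 of classical swine fever virus strongly and genotype 1 only weakly, possibly because their surface proteins differ. I've been reading how a typing panel with only genotype 1 therefore tends to label sheep carrying a related virus as having border disease.

Something similar happens with pig influenza. Subtyping primers proven mostly on bird strains can give nothing from swabs in which another viral gene amplifies well, probably through poor primer fit. Both tests recognize less than their users suppose, and their silence gets taken for absence.

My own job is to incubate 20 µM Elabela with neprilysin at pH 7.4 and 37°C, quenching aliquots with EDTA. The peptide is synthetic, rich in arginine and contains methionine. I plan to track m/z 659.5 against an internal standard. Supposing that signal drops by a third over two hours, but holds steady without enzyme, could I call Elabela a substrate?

I too would be inferring absence from a test that sees one variant. My selected ion is the lone genotype or the bird-virus primer, and oxidized Elabela is what slips past. It's 16 Da heavier per oxygen and still full length. It can approach half the total in such an incubation, enough to explain my whole drop. So no, I couldn't.

Nor would the steady control settle it. The source of the oxidation isn't known, and it may depend on the enzyme preparation.

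Unlike viral variants, mine have calculable masses. I'll look for fragments and oxidized forms in full scans of the first and last samples, then integrate 659.5, 662.1, 664.8 and any higher forms at their own retention times in every aliquot. I'll claim cleavage only if their sum, relative to the standard, falls while fragments grow.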